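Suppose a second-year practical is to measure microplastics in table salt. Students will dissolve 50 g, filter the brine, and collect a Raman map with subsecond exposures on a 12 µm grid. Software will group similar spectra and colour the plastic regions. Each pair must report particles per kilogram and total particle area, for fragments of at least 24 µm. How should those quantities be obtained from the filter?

Have students count and outline particles in an optical image, and use Raman to identify them. The reason follows from how each number is made.

A map's area is the number of points assigned to plastic multiplied by the step squared, here 144 µm². Its count is the number of connected patches. Every unassigned point on a particle therefore subtracts area, and a wholly unassigned particle disappears. Fast maps of polylactide lose about half the particles and much of the area.

An optical outline does not depend on those assignments. For pixel width p, a round particle of diameter d covers πd²/(4p²) pixels. Requiring more than 50 gives d greater than about 8p, so 2 µm pixels suffice here, provided particles do not touch. One library-matched spectrum of about 20 seconds, near the centre, supplies the identity. Unmatched particles are recorded as unidentified. Divide the whole filter's confirmed count by 0.050 kg, and sum the confirmed outlines to estimate area.

The gap is not the same in every laboratory and may change with the polymer, so compare both routes on a few fields before term. Put the optical route in the handout unless the map closely reproduces it.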